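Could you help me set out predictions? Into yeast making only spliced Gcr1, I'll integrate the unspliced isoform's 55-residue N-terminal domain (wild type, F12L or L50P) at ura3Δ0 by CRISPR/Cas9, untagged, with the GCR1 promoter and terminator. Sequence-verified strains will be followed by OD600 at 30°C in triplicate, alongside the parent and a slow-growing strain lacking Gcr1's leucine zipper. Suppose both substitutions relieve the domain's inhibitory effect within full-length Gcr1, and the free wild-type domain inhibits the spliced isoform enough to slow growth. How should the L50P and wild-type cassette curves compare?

It helps to follow the domain from cassette to growth rate. All three versions share a locus, promoter and terminator, so transcription should be similar. The coding sequence comes from the far end of the GCR1 intron, but lacks the usual upstream splice donor, so there is little reason to expect it to be spliced away. A small peptide could be degraded or fail to reach Gcr1, but your premise establishes that enough of the wild-type version gets there.

L50P might make the peptide less stable, and without a tag you would not readily see that. However, a peptide that is missing and one that is present but inactive both leave spliced Gcr1 uninhibited. Instability therefore affects the explanation for restored growth without changing the predicted curve.

The other possibility is that L50P relieves inhibition in the full-length protein only by repositioning the tethered domain, since it lies near the junction. The free mutant could then still inhibit. For the curves to coincide, though, it would have to retain nearly all its abundance and binding despite replacing a hydrophobic residue with a backbone-disrupting proline. Damage to the fold or binding surface is more likely, and that would carry over to the free domain.

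I would expect the L50P strain to grow faster than the wild-type cassette strain, with a shorter doubling time and a curve at or near the parent's. F12L should behave similarly. The wild-type cassette curve should shift towards the leucine zipper deletion, without necessarily matching it. Compare exponential growth rates, because final densities may converge. That result would show that L50P removes the cassette's inhibitory effect, and you would need to measure peptide levels only to claim that the mutant is present but inactive.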